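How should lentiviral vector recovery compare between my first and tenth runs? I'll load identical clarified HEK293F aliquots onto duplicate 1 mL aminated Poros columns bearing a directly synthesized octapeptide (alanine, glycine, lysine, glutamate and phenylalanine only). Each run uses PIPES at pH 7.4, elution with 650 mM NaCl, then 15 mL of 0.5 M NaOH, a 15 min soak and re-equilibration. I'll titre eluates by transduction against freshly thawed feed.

Let's start with what caustic cleaning assumes. It suits rugged materials such as ion exchangers, whose ligands and linkages tolerate hydroxide and have no fold to lose. Protein ligands often suffer because they unfold, their asparagines deamidate, or their disulfides break. So we should ask which kind of material our octapeptide resembles.

We have only alanine, glycine, lysine, glutamate and phenylalanine. There is no asparagine or glutamine to deamidate, no cysteine, and no serine or threonine to undergo elimination. Eight residues also have no tertiary structure to recover. Synthesis directly onto an aminated support should give us an amide anchor, which is far more resistant than an ester, and the polystyrene-based Poros bead is designed for alkaline cleaning.

That leaves slow backbone hydrolysis and racemization. If we assume about 1 mL per minute, each cleaning lasts roughly 30 minutes, so the tenth run follows about four and a half hours of exposure. At room temperature, we would roughly expect damage to a few percent of the ligand. Recovery would probably need a much larger loss to fall noticeably, since peptides vastly outnumber particles and each particle binds through many contacts.

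We should also consider what the column retains. Fouling could accumulate, but 0.5 M NaOH is good at removing lipid, protein and nucleic acid, and should prevent much buildup in ten runs. Leftover hydroxide would inactivate this enveloped vector, so we confirm that effluent pH and conductivity return to baseline before loading. Diluting the salty eluate promptly and identically keeps that loss constant between runs.

We should expect the tenth run to recover about the same fraction of transducing units as the first, within titration scatter and without a meaningful downward trend. That fraction may be well below 100%, but repeated cleaning is unlikely to change it.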